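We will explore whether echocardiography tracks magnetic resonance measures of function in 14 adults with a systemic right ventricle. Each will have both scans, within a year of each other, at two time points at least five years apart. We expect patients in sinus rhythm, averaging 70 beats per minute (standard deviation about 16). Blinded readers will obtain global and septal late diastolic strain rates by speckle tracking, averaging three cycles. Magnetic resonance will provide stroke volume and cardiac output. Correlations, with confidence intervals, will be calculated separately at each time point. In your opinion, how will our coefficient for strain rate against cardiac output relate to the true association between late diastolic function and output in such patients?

I'll start with how much heart rate varies. A standard deviation of 16 on 70 is 23%, probably comparable to the spread in stroke volume. Since output is rate times stroke volume, rate should account for a substantial part of its variation, even though faster hearts tend to eject less per beat. Late diastolic strain rate also tends to rise with rate, because shorter diastole leaves more filling to atrial contraction, and near 100 beats per minute the early and late waves can begin to merge. Both measurements therefore share a driver that blinding and averaging cannot remove.

How large could that be? As rough guesses, I'd put the correlation of heart rate with each measure at 0.5. The scans are on different days, so only each patient's persistent rate is shared, perhaps with a correlation of 0.6 to 0.7 between visits. Multiplying gives roughly 0.15 to 0.2 with no independent link at all. That could recur at both time points, since the patients are the same.

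Against this I set measurement noise and change between scans, which might shrink a real correlation by roughly a quarter. A true 0.2 could then appear as about 0.3, whereas at a true 0.6 the two effects might nearly cancel. Sampling error is larger still: with 14 patients, an observed 0.5 has a 95% interval of about zero to 0.8.

So I expect the coefficient to contain a positive heart rate contribution, taking strain rate as a magnitude, and to overstate the rate-independent association if that is weak or modest. Its confidence interval won't reveal this bias. I would record heart rate at both scans, report rate-adjusted correlations alongside the raw ones, and examine stroke volume too, where rate may bias the other way. An association that disappears on adjustment shouldn't be read as evidence that late diastolic function tracks output.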